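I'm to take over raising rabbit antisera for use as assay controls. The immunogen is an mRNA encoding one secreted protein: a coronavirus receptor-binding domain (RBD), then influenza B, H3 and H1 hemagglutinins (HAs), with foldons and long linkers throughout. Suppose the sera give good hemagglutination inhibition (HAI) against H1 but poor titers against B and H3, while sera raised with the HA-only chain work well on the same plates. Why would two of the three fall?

The good control sera make a reagent fault unlikely, and a general delivery failure ought to hurt H1 as well. What catches my eye is that B HA no longer leads the chain. In mice, putting the SARS-CoV-2 RBD ahead of B–H3–H1 lowers B and H3 titers and spares H1, despite foldons and long linkers. That is known for one Victoria strain, so in my rabbits it is a strong suspect that still needs testing.

I can't say why it happens. B HA might need a free N-terminus to fold or trimerize, though that wouldn't by itself account for H3. The partner might instead cover the HA heads or upset assembly. Fortunately, my next steps are the same either way.

First, I'll put B HA immediately behind the signal peptide, followed by H3, H1 and finally the RBD. This is the change that matters most, and it avoids both losses in mice. I'll keep the strains, linkers and formulation as they are, so that I'm testing order alone.

Second, I'll immunize rabbits with the two orders at equal doses on the same schedule, with an HA-only group as the benchmark.

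Third, I'll measure HAI against all three strains, plus RBD-binding IgG, two weeks after the boost. Moving the RBD gives H1 a new neighbor, so even that response has to be checked again.

If anyone needs a different order later, I'll compare it with the B-first protein for secretion, assembly and binding of conformation-sensitive antibodies. Even if those match, I'll want animal titers that exclude a meaningful drop, because I can't assume cell assays predict this loss.

If leading with B restores the titers and keeps the RBD response, I'll raise our antisera with that construct. Otherwise I'll return to the HA-only chain and supply the RBD on a second mRNA.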